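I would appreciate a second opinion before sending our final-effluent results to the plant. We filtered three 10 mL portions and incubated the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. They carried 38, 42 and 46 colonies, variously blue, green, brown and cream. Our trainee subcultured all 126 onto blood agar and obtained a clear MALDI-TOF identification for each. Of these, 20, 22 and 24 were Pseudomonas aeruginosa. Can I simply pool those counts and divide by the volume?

Yes, you can. Trouble arises with these membranes when colony colour stands in for identity. Some background organisms grow on a filter although they cannot grow directly on the selective agar, so about a quarter of presumptive effluent colonies disappear when restreaked on it, while nearly all P. aeruginosa persist. Choosing only blue or green colonies also misses most of the real ones, which tend to be brown-tinged.

Your trainee, however, identified every colony of every colour. No other species has entered your count on appearance, and no brown colony has been passed over. Restreaking would take another day to give a weaker answer than you already hold.

Add the identified counts, which gives 20 + 22 + 24 = 66 colonies. Divide by the 30 mL filtered and multiply by 100 to obtain 220 CFU per 100 mL. All three membranes fall within the working range of 10–80 colonies, so keep them all. Report the figure as P. aeruginosa confirmed by MALDI-TOF, and state the medium and incubation conditions.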